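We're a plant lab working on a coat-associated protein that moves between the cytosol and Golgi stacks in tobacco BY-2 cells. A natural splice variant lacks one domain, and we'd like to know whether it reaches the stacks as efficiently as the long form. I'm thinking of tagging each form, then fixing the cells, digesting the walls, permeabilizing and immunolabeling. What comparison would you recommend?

The natural first move is to compare stained dots, but preparation can erase targeting or conceal its loss. Concealment is known for shortened GBF1 in Triton-permeabilized human HeLa cells. Results vary by lab, so test your plant protocol against living cells before trusting it.

Express both forms as fluorescent fusions at similar, near-native levels, with a separate stack marker and a free-fluorophore control. Subtract background, sum the fluorescence over all stacks and divide by the cell's total. Use that live fraction to decide whether the variant targets less efficiently.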